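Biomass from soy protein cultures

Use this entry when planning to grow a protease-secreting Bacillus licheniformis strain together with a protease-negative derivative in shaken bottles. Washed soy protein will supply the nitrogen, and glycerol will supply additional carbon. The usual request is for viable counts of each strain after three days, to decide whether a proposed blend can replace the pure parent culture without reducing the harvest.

Test the starting ratio and follow growth to its plateau before approving or rejecting a blend. In Bacillus subtilis on albumin, non-producers reduce yield at a fixed time, and a large majority can stall both strains. Check for this on soy protein, because findings vary among laboratories, and mixtures of some other organisms catch up or beat pure producers.

1. Confirm that nitrogen is available only through digestion. A usable supplement can remove the dependence on protease.
2. Divide non-producers by total cells, counting each inoculum as density times volume. Volumes alone mislead when densities differ.
3. Prepare replicates at 0, 20, 50 and 80% non-producers, with the same producer inoculum and final volume. Use cell-free medium for the zero. This prevents a smaller producer inoculum from explaining poor growth.
4. Repeat at high and low soy protein, since substrate concentration can change which ratio does best.
5. Include glutamate and glycerol controls. Failure on accessible nutrients points toward antagonism or faulty setup.
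6. Count until each culture levels off, keeping flat bottles well beyond the producer-only plateau. A day-three count cannot distinguish a late harvest from a lost one.
7. If you also test rescue across a membrane, start with producers in the larger compartment at equal density, so that they form the majority.

The likely explanation for the stall is that producers bear the whole cost of the enzyme while their neighbours take much of the food it releases. Another possibility is that non-producers use up carried-over nutrients, leaving producers lagging or sporulated past the sampling day. The cause is unsettled, as is the permanence of the loss. These steps reveal whether yield suffers without identifying why, and you should follow them under either explanation.

Keep a blend that keeps pace, extend incubation for one that catches up, and raise the producer share in one that stays low.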